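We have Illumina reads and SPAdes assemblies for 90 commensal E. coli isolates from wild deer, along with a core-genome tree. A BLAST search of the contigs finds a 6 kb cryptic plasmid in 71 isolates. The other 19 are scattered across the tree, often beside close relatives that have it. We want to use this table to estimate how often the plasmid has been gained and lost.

An assembly is a simplified account of the reads, and simplification can discard a whole plasmid that was adequately sequenced. SPAdes writes its contigs from the cleaned graph, so the final graph can lack it too. Each zero in your table therefore has two possible origins, biology or processing, and a false zero among carriers becomes an invented evolutionary loss.

Only evidence from before assembly can expose that error, so revisit all 19 read sets before fitting rates. Map trimmed reads to the plasmid plus the isolate's own assembly, which makes shared sequence show up as ambiguous.

A carrier yields reads from the entire molecule, so calculate breadth as covered plasmid bases divided by plasmid length. Read numbers roughly follow copy number, so also divide median plasmid depth by median chromosomal depth. Cutoffs are not established, so take yours from confirmed carriers and negative controls.

Recode nearly complete coverage at carrier-like depth as present, and try recovering the sequence with plasmidSPAdes. Leave doubtful tips unknown pending PCR on the sequenced extract. Keep zeros only where deep reads lack plasmid-specific coverage, remembering that loss in the laboratory remains possible.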